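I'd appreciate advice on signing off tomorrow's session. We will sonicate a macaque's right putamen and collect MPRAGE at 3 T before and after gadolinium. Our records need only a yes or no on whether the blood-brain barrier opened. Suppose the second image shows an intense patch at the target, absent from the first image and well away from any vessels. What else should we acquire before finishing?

Gadolinium leakage in macaque deep gray matter can be hard to see on MPRAGE, so an unconvincing image may conceal an opening. That is when it is worth adding the turbo spin echo sequence T1-SPACE and checking it against your usual scan, as labs differ on its benefit.

Your patch, however, would be obvious against baseline and clear of vessels, which is all that a yes-or-no answer requires. Align the two MPRAGE volumes as usual and confirm the location. If it looks as you describe, record a successful opening and finish without another scan.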